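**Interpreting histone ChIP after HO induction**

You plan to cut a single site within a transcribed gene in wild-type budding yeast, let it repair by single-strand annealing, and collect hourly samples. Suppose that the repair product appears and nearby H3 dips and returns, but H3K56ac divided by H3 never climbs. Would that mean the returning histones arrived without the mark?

ChIP reports only the acetylation that survives until fixation. At this break, sirtuin deacetylation keeps H3K56ac from accumulating, so a flat ratio cannot rule out its arrival. Your H3 recovery already shows reassembly.

Repeat with a split culture, with and without 25 mM nicotinamide. Sample closely from induction through repair, because the rise is transient even with the inhibitor. Compare (H3K56ac IP/input)/(H3 IP/input) with each culture's precut value, both 0.6 kb from the break and at uncut SMC2. Read a rise confined to the treated break as fitting masking, provided repair and H3 recovery are similar in both cultures.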